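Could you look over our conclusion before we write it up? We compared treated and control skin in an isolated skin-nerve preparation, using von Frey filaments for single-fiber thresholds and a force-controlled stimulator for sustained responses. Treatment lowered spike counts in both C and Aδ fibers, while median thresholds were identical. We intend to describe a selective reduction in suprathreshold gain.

Calling this selective would mistake a coarse measurement for an absent effect. Adjacent filaments often differ about 1.5- to 2.5-fold, and every threshold is rounded upward, so groups with substantially different thresholds can share a median.

Make new recordings with a feedback-controlled probe on the most sensitive point of each receptive field. Increase force continuously from 0 to 100 mN over 10 seconds, slowing the ramp if pilot fibers fire almost immediately. Then use one rate and tip throughout. Read the measured force at the first evoked spike, and count silent fibers as above the maximum. Collect sustained responses separately.

For each fiber class, report the threshold ratio and its confidence interval. Selectivity requires an interval that excludes any shift you would consider meaningful. The ramp's advantage rests on indirect evidence, which you can test by applying both methods to the same fibers, without pooling the values.

If further recording is impossible, write that firing fell and filaments detected no threshold change, leaving an effect on threshold unresolved.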